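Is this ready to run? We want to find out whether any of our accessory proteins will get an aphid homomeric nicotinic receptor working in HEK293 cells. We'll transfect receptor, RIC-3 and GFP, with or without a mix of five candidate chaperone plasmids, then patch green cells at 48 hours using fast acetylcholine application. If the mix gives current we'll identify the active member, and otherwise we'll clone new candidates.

Best answer: Look at the rule for abandoning candidates. Testing in bulk and unpacking only the hits works if an active member stays active whatever surrounds it. Proteins acting on a shared assembly pathway needn't behave that way. Flooding a cell with a few of them may stall the process, and each added construct may draw expression capacity away from the target.

In oocytes, helpers that separately rescue a nematode receptor can almost abolish its current when supplied together. Whether that extends to aphid proteins in mammalian cells needs checking, but your five plasmids offer the same opportunity. One could be effective, be masked by the others, and go back in the freezer while you spend months cloning replacements.

I would change the design first, since helpers aren't reliably additive and a negative mix cannot eliminate its ingredients. Use receptor, RIC-3 and GFP as the reference, and set up five transfections with one candidate apiece. Separate even those annotated as binding partners. Hold receptor DNA and total DNA constant, include a receptor known to work, and patch all conditions at the same interval after transfection. Keep the full mix as an extra arm: if masking occurs, it should fall below at least one single addition.

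Confirm the strongest candidate in an independent transfection, then introduce the others one by one, keeping a combination only when it gives more current than that candidate did. If all five fail individually, try pairs before cloning anything new.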